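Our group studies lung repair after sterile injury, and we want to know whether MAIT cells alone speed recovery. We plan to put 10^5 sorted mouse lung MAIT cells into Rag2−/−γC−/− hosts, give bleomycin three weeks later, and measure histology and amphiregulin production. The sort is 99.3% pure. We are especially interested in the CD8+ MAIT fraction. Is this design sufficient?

Add a cleanup after transfer. During that wait, the few conventional T cells in your sort can expand to around a tenth of the graft, and they could influence repair themselves.

Inject 0.1 mg of anti-CD4 and 0.1 mg of anti-CD8 intraperitoneally on day 2 and once more on day 5 or 6. Give no further doses. Your injury date already allows the two weeks the graft needs to settle.

Your interest in CD8+ cells is no reason to omit the anti-CD8. Although this short course clears conventional T cells, eventual MAIT frequency changes little, and CD4+, CD8+ and double-negative cells remain in roughly normal proportions. The explanation is unknown.

Support for this is narrow and comes from lung infection work, so check it in your model. Compare MAIT counts and subsets in treated and untreated recipients, and confirm that tetramer-negative T cells disappear. If CD8 staining vanishes, first test whether leftover antibody is blocking it. Include injured hosts given antibody without cells, since repair readouts need their own control.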